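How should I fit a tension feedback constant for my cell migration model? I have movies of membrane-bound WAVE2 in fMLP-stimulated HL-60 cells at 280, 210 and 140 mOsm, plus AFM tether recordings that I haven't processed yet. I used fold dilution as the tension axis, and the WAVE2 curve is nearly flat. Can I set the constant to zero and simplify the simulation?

Setting it to zero could delete real feedback, because all three conditions may have essentially the same tension. These cells can counter a twofold dilution without measurably changing tether force or losing polarity.

Process your recordings first, since this behavior hasn't held in every lab. If force is flat, extend the series toward 70 mOsm with fMLP unchanged, until before-and-after readings from the same cells show a consistent increase. Then fit WAVE2 against apparent tension, T = F²/(8π²B), using tether force F and bending rigidity B ≈ 2.7 × 10⁻¹⁹ J.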